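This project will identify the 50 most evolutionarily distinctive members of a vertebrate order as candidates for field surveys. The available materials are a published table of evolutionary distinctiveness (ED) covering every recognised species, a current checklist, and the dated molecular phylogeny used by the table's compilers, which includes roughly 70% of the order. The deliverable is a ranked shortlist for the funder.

We will not rank the table directly, because scores imputed for unsequenced species can run high or low by method even where tree-derived scores hold up. Instead, we will sample complete dated trees, constraining missing species to their genus or family. Species will be ranked by median ED, calculated by summing each root-to-tip branch's length divided by its descendant species count. Because evidence on the bias is mixed, we will compare old and new values separately for both score types. If recalculation fails, admitting or excluding an imputed species will require independent evidence.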